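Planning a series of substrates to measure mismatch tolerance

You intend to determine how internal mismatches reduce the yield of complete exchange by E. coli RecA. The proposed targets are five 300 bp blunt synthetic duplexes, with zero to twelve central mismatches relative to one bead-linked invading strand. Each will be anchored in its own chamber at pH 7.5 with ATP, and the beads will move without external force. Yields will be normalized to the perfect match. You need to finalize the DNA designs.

Likely problem: Even the perfectly matched target may give too few tethers to serve as a reference. Working experience indicates that short blunt duplexes capture almost nothing at pH 7.5. Ratios between the five targets would then mostly reflect background and counting noise. Lowering the pH to 6.5 still leaves blunt targets at about a third of the yield obtained with single-stranded tails.

Remedy: Pair each 300-nucleotide anchor with an outgoing strand covering only positions 39 to 262. This exposes 38 nucleotides at either end. Keep these tails identical across the series and fully complementary to the invading strand, with all the mismatches in the paired middle. Gel-purify each annealed target.

Expected behavior: The matched target should convert roughly 10–20% of encounters into tethers that survive washing, against about 1–3% without RecA.

Analysis: A surviving tether is not necessarily a finished product, so count only those whose Brownian motion matches the corresponding full-length duplex standard. Calculate products per encounter, subtract the RecA-free value, and normalize each result to the matched, tailed target.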